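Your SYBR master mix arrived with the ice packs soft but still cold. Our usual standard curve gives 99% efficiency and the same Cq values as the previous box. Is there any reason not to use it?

No, go ahead and use it. Soft but cold ice packs mean the mix stayed cool, and hot start SYBR mixes generally tolerate a few days in those conditions. Your standard curve is the best evidence, since 99% efficiency with unchanged Cq values shows that it is performing like the previous box.

Store it at the temperature on the label, protected from light. If it has thawed, invert it gently and spin it down before use, and aliquot it if you would otherwise freeze and thaw it repeatedly. Provided the melt peak and no template controls on that run looked as usual, there is no need for further testing or a replacement.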